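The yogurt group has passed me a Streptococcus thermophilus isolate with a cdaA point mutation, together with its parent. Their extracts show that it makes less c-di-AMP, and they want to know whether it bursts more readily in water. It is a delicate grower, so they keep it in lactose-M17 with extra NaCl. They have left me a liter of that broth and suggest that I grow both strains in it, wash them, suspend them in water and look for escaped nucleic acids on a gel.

What catches my eye is that the cells would stay in salted M17 right up to harvest. In low-c-di-AMP Lactococcus lactis, either glucose-M17 or added salt can hide fragility, even after washing, probably by changing the turgor that cells bring into the water. Two empty lanes would therefore tell me little.

I will reserve their broth for starters and pilot the final medium, since the lactococcal evidence is qualitative and may not transfer. My first candidate is unsalted glucose-yeast extract: 13.3 g each of glucose and yeast extract, plus 10 mL of 0.1 M K2HPO4, per liter. This species may need lactose instead.

I will dilute both strains 1:100 into that and into their usual broth, harvesting near OD600 0.5. Extra mutant cultures in the candidate medium with 0.05-0.2 M NaCl will test rescue. After washing in magnesium-containing phosphate buffer and then its tenfold dilution, I will resuspend in water, spin within a minute and run the supernatants. Mutant bands that exceed the parent's and fade with salted growth would support osmotic fragility.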